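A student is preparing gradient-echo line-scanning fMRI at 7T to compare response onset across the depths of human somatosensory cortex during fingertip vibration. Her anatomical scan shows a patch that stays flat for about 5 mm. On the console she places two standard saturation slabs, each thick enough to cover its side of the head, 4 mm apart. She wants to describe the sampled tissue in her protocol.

Question 1: Is her line 4 mm wide?

It is probably much wider, because thick slabs have soft edges. That gap gives roughly 7–9 mm on some systems, while others need overlap to match this.

Question 2: How should she choose the gap?

She should measure phase-encoded profiles from +4 mm or slightly above, stepping down and overlapping only while sufficient centre signal survives.

Question 3: What suits her small patch?

Thin, sharp inner bands plus thick outer bands can reach about 4 mm. Forcing standard slabs that narrow sacrifices much of the line's signal.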